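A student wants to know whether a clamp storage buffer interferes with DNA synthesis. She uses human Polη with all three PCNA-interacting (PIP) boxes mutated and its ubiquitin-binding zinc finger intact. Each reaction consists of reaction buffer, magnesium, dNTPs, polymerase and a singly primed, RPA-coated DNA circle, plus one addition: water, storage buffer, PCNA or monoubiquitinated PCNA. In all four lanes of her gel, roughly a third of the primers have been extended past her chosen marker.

**1. When would a clamp be expected to change this mutant's activity?**

When RFC and ATP load it onto RPA-coated, primed DNA. Either form of PCNA then lowers extension, apparently because loading makes the primer end harder to reach. The zinc finger cannot compensate without at least one PIP box. Under those conditions, equal lanes would call for a check of loading.

**2. Does that apply to her reactions?**

No. They contain no RFC, and a circle has no free end over which PCNA could thread. The clamp stays in solution, so the primer end is equally accessible in every tube. The ordinary expectation of unchanged extension is correct.

**3. How should she analyze the gel?**

She should divide the signal beyond the marker by the total signal in each lane, then divide each fraction by that of the water control. With only a third of the primers past the marker, there is room to see a change either way. If the ratios stay near one in replicates, she can conclude that the buffer does not detectably interfere at this dose.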